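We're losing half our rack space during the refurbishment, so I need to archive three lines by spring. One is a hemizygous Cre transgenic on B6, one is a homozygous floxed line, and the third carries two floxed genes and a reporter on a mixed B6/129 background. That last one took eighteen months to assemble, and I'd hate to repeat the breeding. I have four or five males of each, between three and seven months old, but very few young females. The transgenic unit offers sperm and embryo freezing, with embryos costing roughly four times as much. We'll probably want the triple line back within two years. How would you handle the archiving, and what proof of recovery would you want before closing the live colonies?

I'd freeze sperm from all three now and pay for embryos only for the triple line. Sperm recovery with wild-type eggs gives heterozygotes, which is fine for the Cre and costs the single flox one intercross. For the triple, it shifts the background, and only one in sixteen intercross pups is homozygous for both unlinked floxes, before counting the reporter.

1. Re-genotype the donors and freeze 15 to 20 straws per line from two or three proven males, keeping males separate.

2. Breed the triple immediately to make egg donors. Ask the unit about IVF with roughly 10 to 15 superovulated young females, aiming for 200 to 300 embryos from several families.

3. Split storage between two tanks, ideally at different sites, and file the genotyping protocols with control DNA.

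Before closing anything, I'd want a test thaw yielding live, correctly genotyped pups. For the two simple lines, good post-thaw IVF with development to blastocysts is an acceptable economy. For the triple, insist on pups and ideally see them breed. Allow two to three months to reach genotyped weanlings, and book now.

If you can't raise enough females by spring, keep two or three triple breeding cages through the refurbishment. With the line needed within two years, that may even be cheaper than freezing and recovery.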